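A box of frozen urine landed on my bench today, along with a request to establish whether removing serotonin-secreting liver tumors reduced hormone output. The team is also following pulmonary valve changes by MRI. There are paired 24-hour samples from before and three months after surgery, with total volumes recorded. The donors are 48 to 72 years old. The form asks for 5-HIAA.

Is there any reason for me to change the order? Liver tumors and right-sided valve disease remind me of mouse carcinoid models, where 5-HIAA can fail to reflect a real excess, perhaps because serotonin leaves by another metabolic route. For mouse samples I would add serotonin normalized to creatinine and test the two against each other, since reports on that problem are inconsistent.

These donors are surgical patients, however. Oxidation to 5-HIAA is the dominant route in humans, so the requested test is the right one.

I will verify that the samples were preserved as our assay requires, then put both members of each pair in one batch with the routine calibrators and controls. Concentration times collection volume gives daily output. For each person, I will report both outputs, our reference range, and the percentage change, calculated as 100 × (after − before) ÷ before. I also want the diet and drug records, because a change in either could be mistaken for an effect of surgery. The samples can join tomorrow's usual run.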